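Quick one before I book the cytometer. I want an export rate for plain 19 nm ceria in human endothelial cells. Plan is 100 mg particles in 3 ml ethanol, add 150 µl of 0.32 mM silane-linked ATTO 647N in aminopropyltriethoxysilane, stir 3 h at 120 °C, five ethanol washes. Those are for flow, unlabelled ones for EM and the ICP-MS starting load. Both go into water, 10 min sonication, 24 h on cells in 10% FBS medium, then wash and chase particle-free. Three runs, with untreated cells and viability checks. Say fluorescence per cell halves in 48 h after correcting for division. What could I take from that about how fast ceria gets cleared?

Your rate will belong to whatever the labelling produces, so look at the quantities. The 150 µl contains only 48 nmol of dye but about 0.64 mmol of aminopropyltriethoxysilane. Your ceria has roughly 4 m² of surface, giving around 90 silanes per nm², when a few make a monolayer. Even if most washes away, heating should leave an aminosiloxane coat and may cement particles into clusters that survive sonication.

Serum proteins may bring the two preparations to similar zeta potentials, but they won't undo clustering or necessarily form the same corona. Those properties influence uptake, trafficking and export. Your EM and ICP-MS only examine unlabelled particles, so they cannot reveal a mismatch.

The coat can also hydrolyse and shed dye. With division subtracted, any dye leaving the cells would count entirely as export.

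You could therefore report a 48 h half-time for loss of label from cells loaded with aminosilane-coated ceria. Plain ceria could clear faster or slower. Before booking, I would switch the main measurement to an unlabelled chase, with ICP-MS of total cerium in cells and medium at each time. Run the labelled batch alongside, and use flow only if its cerium loss matches both its fluorescence loss and that of plain ceria.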